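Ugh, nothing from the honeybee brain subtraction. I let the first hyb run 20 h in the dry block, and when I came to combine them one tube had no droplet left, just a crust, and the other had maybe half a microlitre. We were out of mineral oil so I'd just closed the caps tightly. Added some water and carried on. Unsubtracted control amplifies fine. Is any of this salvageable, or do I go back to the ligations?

Redo the hybridizations, but you shouldn't need new ligations if you have some of each adapter-ligated tester left. The working unsubtracted control suggests that the ligation and PCR are fine. Drying is almost certainly the culprit: it wrecks the salt and annealing conditions, and the product needs strands from both tubes. Even under oil, 20 hours can leave too few single strands to pair in the second hybridization unless you add extra polyethylene glycol to drive it, so keep the repeat short.

You could try the existing sample with three extra primary cycles, but I wouldn't build a library on it. Anything that appears is likely to be a few chance survivors.

Get mineral oil first, as tight caps can't stop 4 µl condensing on a cool lid. For each tester, mix 1.5 µl with 1.5 µl driver and 1 µl of 4x hybridization buffer, warmed to dissolve any precipitate. Overlay, spin, denature at 98 °C for 90 seconds and hold at 68 °C for 8 hours, ideally in a cycler with a heated lid. Combine both with freshly denatured driver, without denaturing the testers again, and leave overnight at 68 °C under oil. Add 200 µl dilution buffer, then amplify alongside the unsubtracted control.

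Try 4 µl of water under oil overnight before risking more brain cDNA. Go back to the ligations only if you're out of tester, or if the repeat is blank and a ligation check shows under about 25% efficiency.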